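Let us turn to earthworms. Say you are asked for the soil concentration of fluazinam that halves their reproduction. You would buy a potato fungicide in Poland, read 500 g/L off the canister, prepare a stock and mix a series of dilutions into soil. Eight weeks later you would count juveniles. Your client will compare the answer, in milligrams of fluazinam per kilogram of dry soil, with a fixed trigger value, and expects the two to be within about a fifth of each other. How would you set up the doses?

Every dose in a dilution series inherits any error in the strength of the starting material. All the points move by the same factor, so the curve looks perfectly respectable, and careful pipetting tells you nothing about it.

Now, in crop fungicides and insecticides sold in France, assayed content stretches from about three quarters of the label value to about 1.4 times it. We cannot assume that range for Poland. But if your canister were a quarter short, the worms would get 3 mg whenever you wrote down 4, and fluazinam would look safer than it is. An overstrength canister would do the reverse. Your client's margin cannot absorb that, so you measure.

First, mix the canister thoroughly. Second, withdraw three portions and dilute each on its own. Third, analyse them by chromatography against a certified fluazinam standard. Fourth, add a known amount of fluazinam to another portion and analyse that too. The increase you find, divided by the amount added, is your recovery. Fifth, if recovery is poor or the three results disagree, repair the sampling or analysis before touching a dose. Sixth, compare the mean with 500 g/L. Keep the label value if they agree within assay uncertainty, and otherwise adopt your measurement and report both.

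Finally, work out the amounts. Grams per litre are milligrams per millilitre, so the millilitres of product needed equal the target in mg/kg, times the kilograms of dry soil, divided by the content in g/L. Deliver that amount through your diluted stock.

There is a question at the back. "Why are the French figures off, and would the reason change what we do?"

The cause isn't settled. The biggest gaps are far too large to be scatter between repeat assays. Loose control at the factory could produce them, and so could a steady bias in sampling or analysis. That is why you test your method along with your canister, and you do the same work either way. Book the assay before you order the worms.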